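A method that reliably finds something whole may overlook it once it is broken or rearranged. Microscopists searching skin scrapings for scabies usually record mites, eggs and droppings. But blades chop mites up, and hatching splits eggs. When those pieces are dismissed as debris, even a fully scanned slide can be called negative.

Biochemists have similar trouble with R-loops, in which RNA pairs with one DNA strand and displaces the other. These are often counted by how much signal an enzyme removes. Some resist, probably because the loose strand folds into a very stable shape, and so drop out of the tally.

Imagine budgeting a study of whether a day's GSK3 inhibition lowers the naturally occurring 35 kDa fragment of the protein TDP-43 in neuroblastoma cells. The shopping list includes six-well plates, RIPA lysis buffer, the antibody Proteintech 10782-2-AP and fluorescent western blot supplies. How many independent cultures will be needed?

The question assumes that a detector of the whole also sees the piece, and repetition cannot repair a blind spot. Like the slide reader, this antibody can register the intact object and miss the remnant, even though it was raised against an overlapping region. A drop of more than half could pass for no effect. The cause is unknown, and whereas readers can be retrained, an antibody has to be replaced.

Start with Abcam ab57105, at 1:1,000 overnight at 4°C. Because laboratories have had differing results, budget for a pilot comparing both antibodies on vehicle-treated cells. The fragment should be bright enough to remain measurable after more than halving. If it is, plan four to six biological replicates, and express the fragment relative to both a loading control and full-length protein.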